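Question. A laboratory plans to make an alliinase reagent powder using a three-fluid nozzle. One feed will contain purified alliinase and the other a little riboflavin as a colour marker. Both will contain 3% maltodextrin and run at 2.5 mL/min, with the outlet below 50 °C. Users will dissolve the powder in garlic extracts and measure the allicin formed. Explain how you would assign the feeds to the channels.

Model answer. An enzyme and a small, mobile molecule will occupy the same drying droplet, so we should ask whether they can react before the water leaves. That requires the small molecule to be a substrate. When it is alliin, feeding alliinase inside sacrifices more than 20% of the allicin yield, probably because alliin migrates to the centre, where the enzyme stays active longest. That pair needs alliin inside and enzyme outside.

Here the small molecule is riboflavin, on which alliinase does not act. Alliin arrives only with the user's extract, so there is nothing to convert during drying, however long the core stays wet.

The customary encapsulation layout is therefore suitable. Feed alliinase through the inner channel and the coloured carrier through the outer, at the stated settings.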